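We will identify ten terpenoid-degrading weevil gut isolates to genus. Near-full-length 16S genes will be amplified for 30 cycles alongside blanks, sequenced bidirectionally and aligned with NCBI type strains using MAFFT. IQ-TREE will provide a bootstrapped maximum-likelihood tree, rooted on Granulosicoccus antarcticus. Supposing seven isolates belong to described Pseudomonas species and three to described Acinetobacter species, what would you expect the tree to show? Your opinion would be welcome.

The design suits a genus-level question. Near-full-length 16S gives roughly 1,400 aligned positions, and Pseudomonas and Acinetobacter differ at roughly 12 to 15% of them, far more than any errors from 30 PCR cycles or bidirectional sequencing could contribute. The blanks will reveal reagent contamination, and type strains provide reliable names.

The outgroup deserves a moment's thought, since one that fell within either genus would distort the rooted tree. Granulosicoccus antarcticus is a gammaproteobacterium outside both, yet close enough to align well, so it is a reasonable choice. Even a slightly misplaced root would not change which type strains each isolate sits beside. Some branches among closely related species, especially in Pseudomonas, will have weak support, but genus assignment does not depend on resolving them.

I would expect two clearly separated, well-supported groups, with seven isolates on short branches among the Pseudomonas type strains and three among the Acinetobacter type strains, identifying all ten to genus.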